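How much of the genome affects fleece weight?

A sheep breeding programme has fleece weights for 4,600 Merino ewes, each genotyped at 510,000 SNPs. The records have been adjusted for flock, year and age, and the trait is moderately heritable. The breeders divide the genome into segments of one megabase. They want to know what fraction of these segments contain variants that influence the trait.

Estimate this fraction, P, on about 50,000 evenly spaced SNPs, using a Bayesian window mixture with one common effect variance. Then fix P at its posterior mean and fit all SNPs in the same windows. Thinning is reasonable because it leaves causal locations unchanged.

Estimating P directly at full density can include nearly every window, probably because abundant SNPs fit noise. Window-specific variances merely leave P near its starting value.

Support comes from limited simulations, so check that distant starts agree and that you recover known proportions simulated on your genotypes.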